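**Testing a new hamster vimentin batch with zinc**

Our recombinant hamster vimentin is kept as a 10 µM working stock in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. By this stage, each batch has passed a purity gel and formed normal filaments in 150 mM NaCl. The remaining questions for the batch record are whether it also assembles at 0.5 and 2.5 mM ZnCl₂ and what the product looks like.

Ordinarily you would fix the reaction and negatively stain it, but zinc samples can yield almost bare grids even when they contain large bundles. A good batch could be marked as a failure.

1. Pipette 5 µL of stock onto each of two slides, then mix in 5 µL of 1 mM or 5 mM ZnCl₂. Starting on glass matters most, because transfer and washing are the suspected causes of loss.
2. Lower the coverslips and allow 15 minutes at room temperature in a humid box, so that drying leaves no deposits.
3. Search the unwashed slides by differential interference contrast. Begin at low power, since bundles dwarf individual filaments.
4. Inspect protein-free and zinc-free controls, and repeat with FITC-labelled vimentin diluted 1:4 with unlabelled protein. Fluorescence confirms that the fibres contain protein.
5. Spin a duplicate reaction for 30 minutes at 100,000 × g and compare fractions on a gel, for evidence independent of imaging.
6. File electron micrographs for the NaCl control, whose 10 nm filaments cannot be resolved by light.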